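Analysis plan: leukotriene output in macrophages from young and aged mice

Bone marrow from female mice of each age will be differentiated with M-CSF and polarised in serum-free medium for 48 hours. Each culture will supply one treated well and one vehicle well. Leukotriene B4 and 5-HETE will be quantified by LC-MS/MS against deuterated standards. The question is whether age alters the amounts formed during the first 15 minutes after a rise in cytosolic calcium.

Lipid mediator output reflects the stimulus as well as the cells. When the aim is broad biosynthetic capacity, ionophore can understate it in these macrophages, and filtered Staphylococcus aureus-conditioned medium (1%, 3 hours) is the better default, although laboratories' findings vary. Our endpoint, however, is rapid calcium-driven synthesis, which ionophore tests directly. We will therefore apply A23187 as usual, at 2.5 µM for 15 minutes, alongside matched solvent. After verifying that both analytes are quantifiable and exceed vehicle, we will compare protein-normalised amounts between ages, with the mouse as the experimental unit.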